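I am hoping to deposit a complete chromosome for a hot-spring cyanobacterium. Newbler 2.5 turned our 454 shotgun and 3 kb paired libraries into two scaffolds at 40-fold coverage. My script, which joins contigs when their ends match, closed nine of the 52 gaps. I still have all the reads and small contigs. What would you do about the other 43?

A contig representing several copies of a repeat often ends in DNA that borders only one of them. At the remaining copies, the true overlap is followed by a mismatching tip, so your script may be discarding real bridges.

Query all contigs, on both strands, with the last 1,000 bases before each gap edge. Begin with BLASTN identity above 95% and E below 1e-10, judged only where the sequences align. Keep hits that point into the gap in the right orientation, even if a repeat's tip hangs free. For you, a contig near 200-fold depth represents about five copies. These cutoffs are provisional and there is no settled tip length, so view the alignments and see whether the tip matches beside another gap.

Continue from each added contig until the sides connect, letting repeats serve repeatedly. Before calling a consensus, delete the conflicting tips, use the unique flanks there, and include each overlap once. Otherwise you will import DNA from another locus.

Finally, check lengths against the paired estimates and remap the reads. Unsequenced stretches and ribosomal operons will probably need bench work.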